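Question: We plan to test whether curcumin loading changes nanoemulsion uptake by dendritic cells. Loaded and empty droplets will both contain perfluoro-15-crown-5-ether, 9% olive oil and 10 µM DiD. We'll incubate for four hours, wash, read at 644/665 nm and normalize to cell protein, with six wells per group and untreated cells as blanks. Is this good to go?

Best answer: Notice that your test ingredient is packaged with the thing that reports on it. If it changes how well the reporter works, you get a difference that looks biological. Organoid researchers face this with calcein: brighter staining after microbial colonization suggests less dye export, but may come from faster dye activation. For you, fainter droplets would read as lower uptake, and neither protein normalization nor cell blanks would reveal it.

You should expect fainter droplets. Curcumin reduces DiD's signal in this type of emulsion even though it absorbs way down at 425 nm. Oddly, the close homologue DiR is essentially unchanged. The reason is unknown and the data are sparse, so test your own recipe.

Before using cells, make loaded and empty pairs with each dye, keeping that 9% oil, the cosolvent and the processing identical. Read twofold water dilutions to 1:16. Straight lines aren't sufficient, because dilution leaves drug and dye together. You want loaded and empty curves that coincide within batch variation, and DiR is your best bet.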